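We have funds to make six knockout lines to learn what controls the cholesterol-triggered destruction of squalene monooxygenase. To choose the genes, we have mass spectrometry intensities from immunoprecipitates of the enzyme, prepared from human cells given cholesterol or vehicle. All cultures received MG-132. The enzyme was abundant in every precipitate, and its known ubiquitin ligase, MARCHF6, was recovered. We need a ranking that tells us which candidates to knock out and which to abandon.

The ranking depends on what each intensity represents. To a first approximation,

P = G + k × B × f,

where P is partner signal, G is background, B is precipitated bait signal, f is the fraction of bait carrying that partner, and k reflects recovery and detection. Thus R = (P − G)/B tracks f for a given partner.

MG-132 is added to raise B, on the assumption that f stays put. But blocking the proteasome can raise f for one partner and lower it for another. Dividing by B cannot undo that, and recovering MARCHF6 says nothing about another protein's f. Nor does treating both arms cancel the effect, because the drug may suppress the cholesterol-induced rise itself. Your list could therefore omit a gene worth knocking out.

The evidence is narrow, and how often this happens is unknown. One unproven explanation is that a stabilized enzyme makes products that displace a partner, which warrants extra care with a feedback-regulated bait like yours.

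It follows that you should maintain B through timing before choosing genes.

1. Run a cholesterol time course without MG-132, blotting precipitates for bait and available partners. Pick an early time with detectable binding. Some bait loss is acceptable.
2. At that time, collect vehicle and cholesterol samples, each with and without MG-132. If you can afford only two conditions, make both drug-free. Scale up the cells if bait is scarce.
3. Lyse cold in 1% digitonin with protease inhibitors and immunoprecipitate. Estimate G using control IgG on cholesterol-treated lysate.
4. Check recovery of known partners, then calculate R for every candidate in each arm.
5. Choose knockouts mainly by reproducible cholesterol-induced changes in R without the drug. Keep partners seen only with it under consideration, since some benefit from inhibition.

Abandon no candidate on the existing data. Until retested side by side, it is merely undetected in proteasome-inhibited cells.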